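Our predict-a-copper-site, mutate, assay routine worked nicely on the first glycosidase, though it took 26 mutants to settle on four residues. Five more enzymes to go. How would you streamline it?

I'd use the four residues you've established to guide the other five enzymes, and aim for six to eight mutants each, made in one batch.

1. Run copper curves on all five wild types first. Any that barely respond need no mapping and become useful comparisons.
2. Superimpose their structures or models on the solved enzyme. Where the site is conserved, mutate just the four equivalents. Elsewhere, rank clusters of His, Cys, Met, Asp and Glu using AlphaFold 3 with copper or a metal-site predictor.
3. Review your 26 mutants to see what separated hits from misses, such as residue type, conservation or distance from the metal, and use that to trim the lists.
4. Test sites before individual residues. Where there are several candidate clusters, make one double alanine mutant per cluster, and dissect only those that shift the response. Save other substitutions for confirmed hits.
5. Order the variants as synthetic genes, express them in deep-well plates and purify in parallel. Use a Strep tag or cleave off the His tag, which binds copper.
6. Screen without copper and at about 0.3, 3 and 30 times the wild-type half-maximal concentration, with wild type on every plate. Reserve full curves and a thermal stability check for hits, and be wary of mutants with little basal activity.
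7. Confirm each site with one combined mutant and a direct binding measurement, such as ITC.

Keep buffer, pH and protein concentration consistent within each comparison, and avoid Tris, citrate, DTT and carried-over imidazole, which all alter free copper. MES or MOPS is a better choice.

If the enzymes are close relatives, take the nearest and the most distant through first. If the same site holds in both, one or two mutants may suffice for each of the others. If predictions fail, chimeras work well when you have a sensitive and an insensitive relative, while a copper soak with anomalous diffraction is more direct for an enzyme that already crystallises.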